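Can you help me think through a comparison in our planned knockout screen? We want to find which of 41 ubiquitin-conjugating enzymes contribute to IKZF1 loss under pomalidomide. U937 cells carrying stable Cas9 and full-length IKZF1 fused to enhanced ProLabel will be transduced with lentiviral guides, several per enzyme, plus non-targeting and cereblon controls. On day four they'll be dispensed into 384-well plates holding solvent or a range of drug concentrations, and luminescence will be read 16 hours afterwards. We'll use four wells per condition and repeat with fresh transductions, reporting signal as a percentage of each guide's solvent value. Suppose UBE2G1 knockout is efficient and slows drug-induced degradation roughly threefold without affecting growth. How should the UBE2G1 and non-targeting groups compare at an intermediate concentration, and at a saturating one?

The main thing I'd check is whether 16 hours lets the slower cells catch up. That would happen with a fixed pool of protein, but your reporter is continually synthesised. It approaches a fraction of its solvent level equal to basal turnover divided by basal plus drug-induced turnover, so a rate difference persists.

Take a rough basal rate of 0.1 per hour. If an intermediate dose adds 0.15 per hour, controls retain about 40% and knockouts about 70%. If saturation adds 0.9 per hour, they retain about 10% and 25%. Both would approach the assay floor only if induced degradation outran basal turnover by many tens of times, which is unlikely to erase the difference in a sensitive luminescence assay.

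Nor should excess drug bypass the knockout. Once cereblon is occupied, more pomalidomide cannot restore the ubiquitin chain extension that UBE2G1 supplies.

You should therefore see more IKZF1 remaining with UBE2G1 guides at both concentrations, with a higher plateau at saturation. The gap in percentage points will probably be widest at intermediate doses, while the fold difference may be greater at saturation, approaching threefold at most once levels settle. Protection will be partial, with cereblon knockouts staying nearer 100%. Your design should detect this.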